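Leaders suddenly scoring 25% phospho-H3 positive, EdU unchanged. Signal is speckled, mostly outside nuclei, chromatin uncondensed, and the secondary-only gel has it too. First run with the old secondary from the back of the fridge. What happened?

Your old secondary has almost certainly aggregated. Speckles in the secondary-only gel mean the signal doesn't depend on the primary, and real mitotic phospho-H3 would cover condensed chromosomes. Leaders probably score highest because they are the most exposed to antibody clumps moving through the gel.

Switch to a fresh or recently validated vial. Spin it at 10,000 to 15,000 g for ten minutes at 4°C, pipette from the top, and use your usual dilution, typically 1:500. Wash at least three times for an hour each in PBS with 0.1% Tween.

Run secondary-only gels with the old and new vials side by side, imaged at identical settings. A clean gel with the new one settles it. If both are speckled, make fresh blocking buffer and pass it through a 0.22 µm filter, then try a no-antibody gel to check for fluorescent debris.

Leave the 25% out of your results, but keep the EdU data. You may be able to rescue this run by counting only cells whose signal overlaps condensed chromatin, or by scoring mitotic figures from the DNA stain alone. Expect a few percent at most, and throw out the old vial once you've confirmed it.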